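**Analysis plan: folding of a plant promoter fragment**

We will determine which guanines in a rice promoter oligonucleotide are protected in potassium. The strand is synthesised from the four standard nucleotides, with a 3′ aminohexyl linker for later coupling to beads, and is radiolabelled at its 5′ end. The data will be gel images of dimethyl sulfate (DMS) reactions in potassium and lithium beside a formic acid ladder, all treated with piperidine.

Band assignment would need adjusting if the amine were supplied by internal 5-aminoallyl-dU, which is cleaved in both reactions and must be counted in each lane. Here the amine is on a terminal linker and every base is standard, so the conventional reading applies.

We will assign ladder bands to A and G and DMS bands to G, numbering from a distinctive cluster and leaving gaps at C and T. Guanine protection will be reported as 1 − (potassium intensity / lithium intensity), using background-corrected intensities normalised to total lane signal.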